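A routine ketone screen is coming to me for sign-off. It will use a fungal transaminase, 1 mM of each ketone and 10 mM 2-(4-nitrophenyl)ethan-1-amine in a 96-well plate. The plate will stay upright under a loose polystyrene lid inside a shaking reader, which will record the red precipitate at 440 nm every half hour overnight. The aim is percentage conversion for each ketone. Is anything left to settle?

The reader will treat each well as a colored solution, yet the color belongs to particles. Wherever that is so, clumping and drifting change the transmitted light without any change in amount. Shaking may simply herd the solid into or out of the beam.

These curves would therefore be semi-quantitative, however smooth they looked. I can't say which way they would err, and similar ketones could swap ranks.

This donor's precipitate can be measured properly once it has gathered as a transparent layer on adhesive film, which requires inverted shaking. A loose lid can't provide that, and our reader can't flip plates, so I'll accept fewer time points and use a separate shaker. I haven't established that our film tolerates these ketones, so I'll check for leaks and verify one conversion by HPLC, as well as checking linearity with fully reacted 0.1–1.0 mM pyruvate.

The revised plan is to seal 200 µL reactions with clear adhesive PCR film, read a baseline, and shake film side down at 600 rpm. For each measurement I'll right the plate, read nine positions per well through the undisturbed film, and put it back upside down.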